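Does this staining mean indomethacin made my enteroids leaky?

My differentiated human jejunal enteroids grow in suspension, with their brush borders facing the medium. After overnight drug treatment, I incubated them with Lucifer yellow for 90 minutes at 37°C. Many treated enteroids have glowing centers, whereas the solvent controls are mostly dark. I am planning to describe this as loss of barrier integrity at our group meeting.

Your reading is sound. Brightness can mislead in basal-out enteroids, where apical pumps, probably BCRP, load this dye into healthy lumens. Your brush borders face outward, so those pumps send it back into the medium, and standard exclusion scoring works.

Divide each center's intensity by the nearby bath intensity. Set a cutoff between solvent controls and enteroids given excess EDTA for 30 minutes, then report the fraction above it. This dye has behaved differently in different labs, so confirm that your dark controls do fill after EDTA.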